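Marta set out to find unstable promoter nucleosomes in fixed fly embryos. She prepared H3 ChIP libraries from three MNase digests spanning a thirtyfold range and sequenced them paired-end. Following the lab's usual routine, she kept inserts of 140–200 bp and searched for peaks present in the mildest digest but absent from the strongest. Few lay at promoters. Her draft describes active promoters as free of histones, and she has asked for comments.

Redo the search using the mildest digest's fragments shorter than 140 bp, expressed as counts per million of those short fragments alone. The present analysis assumes that an unstable nucleosome survives mild digestion at full length. Such particles are already cut internally, so the insert filter removed the evidence. Merely relaxing the filter would leave them buried beneath the much more numerous intact nucleosomes.

Marta should call positions on the new track and require five fragments at each. To exclude debris from ordinary nucleosomes, a position should either overlap none or have at least four times as much normalized short signal as mononucleosomal signal in that digest. She should then normalize the other digests' short fragments to their respective totals and verify that the signal declines as enzyme increases, allowing for GC content. In the strongest digest, short fragments should trace the regular array instead.

The claim of histone-free promoters should be withdrawn for now. Any particles she recovers can be called fragile, although these data cannot distinguish unwrapped nucleosomes from hexasomes or remodeling intermediates.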